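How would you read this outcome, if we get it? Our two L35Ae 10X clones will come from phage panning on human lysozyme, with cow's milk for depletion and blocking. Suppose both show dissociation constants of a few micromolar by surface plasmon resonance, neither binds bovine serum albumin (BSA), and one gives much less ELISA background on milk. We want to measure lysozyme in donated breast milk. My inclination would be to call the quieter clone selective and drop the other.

Keep both for now, because background is not an established predictor of cross-reactivity. Your blocker and samples both contain α-lactalbumin, a lysozyme homologue, and BSA tells you nothing about it. Milk-panned lysozyme binders on your scaffold can bind the immobilised, calcium-depleted bovine protein about as tightly as their target, despite depletion. Binding to native human α-lactalbumin is a risk you must test.

Obtain both bovine and human α-lactalbumin, note their calcium states, and match the human one to breast milk. Pass each clone at 0.078–10 µM over these, lysozyme and BSA, and compare affinities clone by clone. Include the parent scaffold at up to 10 µM to spot inherited binding.

Next, coat wells with lysozyme and block without milk. Add subsaturating binder pre-incubated with buffer, lysozyme, BSA or native human α-lactalbumin up to about 100 µM. Inhibition by α-lactalbumin but not BSA confirms cross-reactivity, whereas inhibition by lysozyme alone supports selectivity.

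Choose whichever clone discriminates adequately. If neither does, try a new blocker with α-lactalbumin counter-selection, then retest.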